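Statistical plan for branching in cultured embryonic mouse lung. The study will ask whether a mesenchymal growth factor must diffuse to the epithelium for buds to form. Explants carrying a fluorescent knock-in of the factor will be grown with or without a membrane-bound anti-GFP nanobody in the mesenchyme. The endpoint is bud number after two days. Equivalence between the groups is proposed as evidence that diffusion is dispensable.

Bud counts will be interpreted only after capture and depletion are shown. In C. elegans, a nanobody trap that works for one ligand fails to visibly capture another despite a compatible tag, and the phenotype stays normal although dispersal is required. Neither success nor failure is assumed in lung, and an equivalence test cannot distinguish an ineffective trap from dispensable diffusion.

The first analysis will compare background-corrected ligand fluorescence on mesenchyme with and without the trap, alongside a known captured ligand if available. Effective capture should raise it. The second will compare ligand in epithelium at matched stage and position, where it should fall. The remaining fraction will be reported, because normal budding does not imply normal exposure.

If both changes appear, the equivalence test will proceed. Otherwise, no conclusion about diffusion will be drawn from these explants. We will instead express the factor's receptor in mesenchyme as a tag-independent sink. That approach partly depletes worm EGL-17 but needs verifying in lung, so we will apply the same two measurements to the sink explants and then analyse their bud counts.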